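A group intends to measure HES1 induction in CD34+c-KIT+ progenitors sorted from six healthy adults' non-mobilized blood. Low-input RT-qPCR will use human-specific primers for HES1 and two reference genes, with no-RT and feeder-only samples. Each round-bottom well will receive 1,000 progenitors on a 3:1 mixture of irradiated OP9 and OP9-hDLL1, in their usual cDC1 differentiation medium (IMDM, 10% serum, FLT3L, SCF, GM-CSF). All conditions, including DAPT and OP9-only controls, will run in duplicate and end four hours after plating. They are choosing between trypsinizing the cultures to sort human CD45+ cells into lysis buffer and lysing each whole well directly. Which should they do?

HES1 is a fast, short-lived transcript, so whatever happens between the incubator and the lysis buffer can become part of the result. Trypsin is usually supplied with EDTA, and sorting buffers often contain it too. Removing calcium destabilizes the region that keeps Notch protected from cleavage, allowing activation without ligand. During staining and sorting, HES1 could then rise in the OP9-only cells, while the real DLL1 response decays after separation from the feeders. DAPT would suppress the artificial activation as well, so that control could look reassuring despite the distortion. Cold handling would reduce the problem, but trypsinization is normally warm, and recovering cells from a starting 1,000 adds losses.

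Direct lysis stops transcription at four hours, at the cost of including mouse RNA. The feeders express their own Hes1, but the primers are human-specific and the feeder-only samples will expose cross-reaction. The human DLL1 transgene supplies neither human HES1 nor the reference transcripts. Feeder RNA dilutes the target, yet removes no copies, and a small well should be within the capacity of an ordinary extraction. The no-RT samples cover genomic DNA.

Sorting would be valuable if the human population had diversified, but these cells were purified before plating, and four hours is too short for appreciable differentiation or expansion. The human reference genes account for modest differences in cell number. Serum, cytokines and the initial sort may all shift baseline HES1, but each donor's conditions share them, and the OP9-only and DAPT wells let me judge what is attributable to ligand and Notch cleavage.

The remaining handling step that bothers me is taking off the medium. Progenitors will be only loosely attached, so aspirating or rinsing could discard many of them and favour those held by the feeders. Keeping the entire contents avoids that selection.

I would have them lyse each whole well directly at four hours, with one precaution: leave the medium in place and add a lysis reagent intended for liquid samples at its specified ratio, transferring everything to a tube if the volume requires it.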